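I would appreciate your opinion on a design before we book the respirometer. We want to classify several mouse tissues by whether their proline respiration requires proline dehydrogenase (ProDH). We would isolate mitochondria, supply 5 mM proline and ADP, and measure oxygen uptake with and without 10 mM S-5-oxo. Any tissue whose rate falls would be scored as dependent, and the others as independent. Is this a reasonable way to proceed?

Your rule for scoring independence is unsafe. It would misclassify kidney, whose mitochondria use ProDH but, unlike liver mitochondria, show no detectable response to S-5-oxo at those concentrations. Tetrahydro-2-furoic acid (THFA) works in both. It is the first choice for your other tissues too, though it needs verifying there.

I would revise the design this way.

1. Keep 5 mM proline as the sole fuel, with 2 mM ADP at 37 °C. Glutamate plus malate obscure its signal, and succinate acts synergistically with it.
2. Raise THFA stepwise to 10 mM beside a vehicle control.
3. Apply those doses separately to mitochondria on succinate alone, since THFA may have other respiratory effects.
4. Wherever proline respiration stays level, measure ProDH activity with and without THFA, for example in alamethicin-permeabilized mitochondria using 2-aminobenzaldehyde detection at 440 nm.

Score a tissue as dependent when THFA lowers proline respiration and spares succinate respiration. Accept a negative only when the enzyme is nearly fully blocked under the same conditions, and mark everything else as unresolved.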